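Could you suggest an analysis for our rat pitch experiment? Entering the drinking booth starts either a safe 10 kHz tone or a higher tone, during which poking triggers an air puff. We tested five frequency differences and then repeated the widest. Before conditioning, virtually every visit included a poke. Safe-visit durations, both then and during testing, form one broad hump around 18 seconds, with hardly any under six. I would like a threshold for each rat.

The standard approach counts every visit as a trial, which goes wrong when animals often dart through with no interest in water. Those entries form a sharp peak of brief, pokeless visits, and scoring them as withholding raises false alarms and thresholds. Your safe visits have no such peak, and your rats nearly always poked before conditioning. You should therefore use all the visits, with no duration cutoff.

Count withholding as a hit on the higher tone and a false alarm on 10 kHz. For each rat and frequency difference, take both rates from the same days, using (visits without a poke + 0.5)/(visits + 1). Convert them with the inverse normal cumulative distribution, z, to get d′ = z(hit rate) − z(false-alarm rate). Report the difference at which d′ passes through 1.

Follow the criterion too, which is minus the average of those two z values, because rats may grow more cautious as the pitches converge. Lastly, check that performance recovered when you repeated the widest difference, showing that they were still working at the task.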